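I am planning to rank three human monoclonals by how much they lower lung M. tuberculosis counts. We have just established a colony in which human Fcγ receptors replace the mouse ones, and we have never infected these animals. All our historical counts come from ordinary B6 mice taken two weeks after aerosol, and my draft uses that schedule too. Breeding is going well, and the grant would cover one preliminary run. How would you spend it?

Spend it on an untreated time course, and plan provisionally for a three-week harvest. Humanized mice can have lower lung burdens than B6 mice at two weeks, with the gap largely closing by four. Your historical schedule could therefore squeeze all three antibodies into a narrow measurable range. The cause is unknown and colony effects have not been excluded, so local numbers are valuable.

1. Infect humanized and wild-type mice in the same aerosol run.
2. Plate lungs from seven or eight per strain at each of weeks two, three and four.
3. Pick the earliest week when humanized counts approach wild-type counts and lie well above the detection limit.
4. Calculate mice per group as 16 × (SD/difference)², using the humanized SD and the smallest gap between antibodies that matters, both in log10 units.

For a day 21 harvest, inject 50 μg intraperitoneally one day before infection and ten days after. There is little reason to finish sooner for fear of anti-human antibodies, since these usually take four to five weeks to rise. Compare harvest titers with baseline, particularly if you choose week four.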